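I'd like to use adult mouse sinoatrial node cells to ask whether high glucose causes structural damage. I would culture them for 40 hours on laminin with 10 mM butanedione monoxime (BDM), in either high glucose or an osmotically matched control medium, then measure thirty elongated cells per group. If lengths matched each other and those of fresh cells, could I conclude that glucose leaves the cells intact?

Notice that a cell enters your dataset only while it retains the property you are testing. When the mix of contributors changes between samples, the average follows whoever is left, and a decline can flatten out. Something similar probably affects lung-function equations pooled across ancestries: the oldest ages are dominated by a group with larger volumes, making ageing look gentler.

Your elongated cells could be common at plating, scarce in controls and scarcer still in glucose, yet give three identical means. You would call a damaging treatment harmless.

The medium matters too. In BDM, these cells can shorten and round up by 40 hours as if no inhibitor were present, with only a few looking fresh, so even your controls may deteriorate. Use 20 µM (S)-nitro-blebbistatin in both groups, since it conserves length and spindle fraction under ordinary culture conditions. The evidence across labs is mixed, so first compare it with BDM and no supplement in about three isolations. Then run the glucose experiment on random wide fields at 0 and 40 hours, reporting length, spindle percentage among all cells, and cells per field to catch detachment.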